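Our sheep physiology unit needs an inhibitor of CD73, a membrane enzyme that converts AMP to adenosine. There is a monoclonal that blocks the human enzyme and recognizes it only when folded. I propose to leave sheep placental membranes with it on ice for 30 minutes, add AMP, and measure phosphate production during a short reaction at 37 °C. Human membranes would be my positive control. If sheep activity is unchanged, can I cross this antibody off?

Most people would run that cold test and trust the human control, but it only validates the conditions for the human enzyme. The antibody 14G6 shows the danger. In fibroblast membranes it blocks the human cell-death protein BAK after pre-incubation on ice, yet needs 30 °C to bind and block mouse BAK efficiently. I can't say that your antibody behaves likewise, but if so, you would reject it wrongly.

Pre-incubate matched samples on ice and at your assay temperature, 37 °C, keeping antibody dose and time equal. For both species and temperatures, include tubes omitting antibody, AMP or both. Then add AMP, assay everything together, and calculate inhibition against antibody-free membranes with the same temperature history. If warming alone alters the enzyme's activity, use a milder or shorter step.

When both treatments inhibit equally well, stay with ice. When neither does, extend the incubation, then raise the dose, and measure binding directly before rejecting the antibody. When warmth clearly wins, make it routine and quote the temperature with your sheep result.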